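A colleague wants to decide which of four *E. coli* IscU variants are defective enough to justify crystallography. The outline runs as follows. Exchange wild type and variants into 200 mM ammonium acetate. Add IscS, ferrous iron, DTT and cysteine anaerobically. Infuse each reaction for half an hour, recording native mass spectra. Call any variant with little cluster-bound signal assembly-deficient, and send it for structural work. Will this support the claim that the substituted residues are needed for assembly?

The enzyme is being asked to turn over in ammonium acetate, which inhibits IscS-driven cluster assembly on this scaffold. Even wild type may barely respond, so a weak variant signal cannot show that a residue is needed. The plan could send competent proteins for crystallography.

First run wild type anaerobically in 200 mM ammonium acetate, 200 mM ammonium formate, and 50 mM Tris with 150 mM NaCl. Keep protein and reagent concentrations identical and the measured pH at 8.0, and follow absorbance at 456 nm for about 25 minutes.

Acetate can stay only if it matches Tris/NaCl. If formate clearly beats acetate, infuse in formate, which supports assembly although it gives less optical signal than a typical Tris/NaCl recipe. If both lag equally, react in Tris/NaCl and exchange timed samples into 250 mM ammonium acetate, pH 8.

Ion signal fractions are not solution yields, so check each variant's MS trend optically. Shortlist those that fall behind wild type in a buffer where wild type works well.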